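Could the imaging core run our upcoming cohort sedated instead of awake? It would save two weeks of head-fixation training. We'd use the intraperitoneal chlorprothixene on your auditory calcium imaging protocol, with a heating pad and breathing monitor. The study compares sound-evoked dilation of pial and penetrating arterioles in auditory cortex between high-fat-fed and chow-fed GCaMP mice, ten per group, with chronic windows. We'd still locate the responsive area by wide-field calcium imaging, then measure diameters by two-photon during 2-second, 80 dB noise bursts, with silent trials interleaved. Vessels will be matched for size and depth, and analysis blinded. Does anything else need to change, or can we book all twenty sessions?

The measured quantity is a change in arteriolar diameter, which depends on resting tone, perfusion pressure and signalling from neurons to smooth muscle. A protocol that preserves auditory calcium responses need not preserve any of these.

The chronic window can cause inflammation, but both groups carry one and it avoids the disturbance of acute surgery. GCaMP and the imaging light are likewise shared. The heating pad limits cooling, silent trials account for spontaneous fluctuations, and vessel matching and blinding limit selection bias. None of these gives a reason to alter the design.

Chlorprothixene, however, does more than keep a mouse still. It blocks alpha-1 adrenergic, serotonin, dopamine, histamine and muscarinic receptors, several of which regulate vascular tone or contribute to evoked dilation. It can lower blood pressure and shift resting diameter, changing how much room an arteriole has to widen. A breathing monitor would not detect this, and the wide-field calcium map could look normal while the vascular response was distorted, although results on the drug's effect on evoked dilation differ between labs.

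Giving both groups the same drug does not ensure that its effect cancels. High-fat feeding can alter sympathetic tone and endothelial function, so the blockade may act differently on the very pathways being compared. The drug is also lipophilic, and dosing by body weight may produce different brain exposure in obese and lean mice. A diet difference could therefore be created, exaggerated or hidden. Matching vessels by their sedated diameter would not help, because that diameter is itself subject to the drug.

A small sedated pilot could show that dilation survives, but showing that the diet contrast survives would require awake measurements in both groups, which consumes the intended saving. Another sedative would bring its own vascular effects. Awake animals may startle at 80 dB, but that can be reduced during the usual training.

The twenty sessions should be booked awake, after the two weeks of head-fixation training, with the noise bursts included in that habituation.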